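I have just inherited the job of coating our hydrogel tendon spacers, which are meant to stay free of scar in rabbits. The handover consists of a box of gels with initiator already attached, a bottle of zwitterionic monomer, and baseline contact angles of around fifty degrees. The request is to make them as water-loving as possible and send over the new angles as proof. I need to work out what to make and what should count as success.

If I chase zero degrees, I risk growing a micrometre brush that roughens the spacers and causes more scarring than leaving them alone. What I need is a smooth brush about ten units long. Length is roughly conversion times monomer over free initiator, so I will add one sacrificial initiator per ten monomers. The angle should barely shift. My proof will be chemical evidence of grafting, plus profilometry showing no more roughness than a bare spacer. I am extrapolating from limited mouse evidence, so I will ask for uncoated controls in the rabbits.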